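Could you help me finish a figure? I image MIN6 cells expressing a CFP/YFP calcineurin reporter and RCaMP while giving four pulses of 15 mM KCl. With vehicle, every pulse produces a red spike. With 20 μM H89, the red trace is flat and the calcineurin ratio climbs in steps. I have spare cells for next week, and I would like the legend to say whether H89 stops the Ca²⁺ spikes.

Co-express the high-affinity indicator YC-Nano50 with RCaMP in sister dishes, leaving out the calcineurin reporter because it shares YC-Nano50's colors. RCaMP can miss small spikes, and your calcineurin steps hint that some remain.

Repeat your four pulses with and without H89, keeping the drug present throughout treated runs. Confirm that both indicators follow control pulses, then count reversible, pulse-locked yellow/cyan rises exceeding those from buffer-only exchanges. If only YC-Nano50 responds under H89, write that spikes persist in parallel cells but RCaMP misses them. Do not claim that their size is unchanged.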